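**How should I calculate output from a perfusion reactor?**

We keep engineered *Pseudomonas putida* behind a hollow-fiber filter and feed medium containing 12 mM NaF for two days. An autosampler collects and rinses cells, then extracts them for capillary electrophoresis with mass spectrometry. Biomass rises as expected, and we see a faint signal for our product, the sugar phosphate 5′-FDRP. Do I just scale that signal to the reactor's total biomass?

No, because most of your product is probably in the liquid, and some is leaving through the filter. Fluoride can damage membranes while biomass keeps rising, so charge doesn't guarantee retention. An exporter is also possible.

Collect the outflow and assay it alongside reactor liquid, rinse, and cells, using matrix-matched submicromolar standards and concentrating samples if necessary. Calculate each amount as concentration × volume ÷ spike recovery, scale to the whole reactor or collected outflow, and add them. The split isn't established for perfusion, so let those measurements determine it.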